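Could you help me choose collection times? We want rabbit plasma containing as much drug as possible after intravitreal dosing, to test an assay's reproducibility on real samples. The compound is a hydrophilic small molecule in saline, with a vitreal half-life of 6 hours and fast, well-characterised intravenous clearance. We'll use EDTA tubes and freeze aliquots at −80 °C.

You know how fast the source empties, but you'll be collecting downstream of it. If there is a holding stage in between, the destination can still be filling when the source is largely spent.

Feeding your vitreal loss straight into blood would suggest an early bleed, which might yield weak samples. Such compounds can peak at 10–24 hours instead of about 2, probably because they cross a slow intermediate stage. Others peak within an hour or so, and labs disagree, so run a pilot.

Simulate immediate transfer alongside slow transit, trying transit half-lives of 2, 6 and 18 hours. Take small, closely spaced samples from the first hour through 24 hours, and finish at 36. Fit the transit compartment's rate to them without altering your vitreal or systemic rates, and book the large collection at the peak that the pilot supports.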